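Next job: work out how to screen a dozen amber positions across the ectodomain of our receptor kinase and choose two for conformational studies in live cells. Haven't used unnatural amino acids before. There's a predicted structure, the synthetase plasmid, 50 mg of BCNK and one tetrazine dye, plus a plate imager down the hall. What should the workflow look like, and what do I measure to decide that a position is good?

Screen all twelve for surface labeling, test the best four for function, then pick two that report on activation. Choose exposed, poorly conserved residues in confidently predicted regions near expected movements, avoiding disulfides, glycosylation sites and ligand or dimer interfaces. A C-terminal fluorescent protein helpfully reports full-length expression. Check that the receptor's own stop codon isn't TAG and that your synthetase plasmid accepts BCNK and carries the tRNA.

Make 100 mM BCNK in 0.2 M NaOH with 15% DMSO and freeze aliquots. Dilute it fourfold in 1 M HEPES before adding it to medium at 250 µM. Your 50 mg covers about 600 mL.

Transfect HEK293T cells in coated 96-well plates with equal amounts of both plasmids, in triplicate with and without BCNK, including wild type. After 24 to 48 hours, wash out BCNK for an hour, label with about 1.5 µM dye for 5 minutes on ice, wash and image. The dye should be cell impermeant.

A good position gives a clear rim, ideally fivefold above both controls, with ligand-induced phosphorylation near wild type after labeling and no increase at baseline. Rank by dye signal relative to fluorescent protein at the rim. Even crisp staining can leave most receptors unlabeled, and more dye or time may add little. Yields vary between labs, so measure your finalists' labeled fraction on a confocal, calibrating both fluorophores' brightness.

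Finally, look for a reproducible ligand response, keeping two backups. Label before adding ligand, which can alter labeling. One dye only reports movement if its environment changes, so for distances you'll need a FRET partner, such as an extracellular tag, and a correction for unlabeled receptors.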